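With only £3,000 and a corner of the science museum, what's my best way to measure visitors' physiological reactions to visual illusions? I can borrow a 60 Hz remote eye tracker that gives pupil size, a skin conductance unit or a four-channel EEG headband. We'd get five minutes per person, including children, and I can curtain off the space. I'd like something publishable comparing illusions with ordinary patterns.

I'd use the eye tracker to measure pupil responses to brightness illusions. Patterns such as the Asahi glare illusion constrict the pupil, and the expanding hole tends to dilate it, so you have directional predictions and nothing to attach to children. Both effects are published, so your contribution could be how they change with age, or whether they track how strongly each person sees the illusion.

Pair each illusion with a control made from the same elements, rearranged to break the effect. Match luminance both overall and around fixation, since local brightness could otherwise explain your result. Allow 90 seconds for seating and calibration, then run 24 randomised trials, each with two seconds of grey and four seconds of pattern. That gives six trials for each of two illusions and their controls, leaving a minute for child-friendly strength ratings.

Spend roughly £300 on a monitor, £200 on a colorimeter, £500 on curtains, steady dim lighting, an adjustable seat and a chin rest, and the remainder on staffing. Start ethics approval early, covering parental consent and children's assent, and do the paperwork in the queue. Showing visitors their own pupil trace afterwards is a good way to attract the next family.

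Pilot on about 20 people, including young children, then preregister your sample size, time windows and exclusions. I'd plan for 200 to 300 visitors aged six and up to study age effects, allowing for a quarter being unusable. Interpolate short blinks, reject trials where gaze leaves the centre, subtract the last 500 ms of grey, and analyse mean change over the full four seconds in a mixed model with condition, age and their interaction. Check that age effects survive adjustment for baseline pupil size, which shrinks through adulthood.

Keep the first second, because illusions and controls can separate within about half a second, and a late window can miss a brief constriction. Also report the full traces, means before and after two seconds, and the slope at roughly 400 to 650 ms, checking that timing for your patterns in the pilot. Early differences can come from contrast, so before calling them perceptual, test whether they follow people's ratings of the same image.

Skin conductance is better only if your real interest is arousal, as with a threatened rubber hand, and needs ten seconds or more per trial. I'd skip the EEG, because fitting it would consume much of your slot.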